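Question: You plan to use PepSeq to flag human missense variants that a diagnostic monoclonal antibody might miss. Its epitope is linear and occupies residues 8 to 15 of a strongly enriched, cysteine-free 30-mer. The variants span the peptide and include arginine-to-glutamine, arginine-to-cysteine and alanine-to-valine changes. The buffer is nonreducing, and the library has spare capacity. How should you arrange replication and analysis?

Model answer: Peptides generally miss conformational epitopes, but this epitope is linear. The real difficulty is that every fall in signal will be read as damage to the binding site, although recovery of a molecule can also depend on parts that the antibody never touches. Such effects are reproducible, so replicates won't remove them. Here the arginine-to-cysteine variants are especially liable to be flagged falsely.

In this assay, introducing one cysteine tends to depress enrichment at any position, with no gain to be expected from dimerisation. Disulfide formation is only a suggested cause. Other flanking changes scatter scores both ways, without a consistent amino acid trend.

Run triplicates alongside wild type, and add each variant amino acid at several flanking positions. Take the median cysteine-to-wild-type Z ratio as the cysteine baseline, and use the spread of the other flanking variants to judge the rest. Flag losses beyond the appropriate baseline, and confirm them on the protein itself.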